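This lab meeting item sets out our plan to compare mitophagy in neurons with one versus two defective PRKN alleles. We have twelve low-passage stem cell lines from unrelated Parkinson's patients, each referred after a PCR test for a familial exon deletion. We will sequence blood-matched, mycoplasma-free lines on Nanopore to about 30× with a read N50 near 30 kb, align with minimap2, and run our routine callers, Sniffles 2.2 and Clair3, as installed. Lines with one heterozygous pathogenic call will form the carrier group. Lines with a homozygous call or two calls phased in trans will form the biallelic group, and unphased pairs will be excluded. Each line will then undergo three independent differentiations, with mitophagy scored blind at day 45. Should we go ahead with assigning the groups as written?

Our two groups rest on different kinds of evidence. The biallelic group needs positive findings, whereas the carrier group depends on our finding nothing on the other allele, so we should ask how a second defect could escape us.

Sample swaps and culture changes are limited by blood matching and low passage. Two variants in cis shouldn't enter the biallelic group, because we require phasing. An apparently homozygous variant opposite a deletion would still be biallelic. At 30×, Clair3 should also find most small coding variants.

Large rearrangements are harder to dismiss. PRKN spans about 1.4 Mb, and its deletions and duplications can be much longer than our 30 kb reads. We should have roughly 30/2 = 15 reads per allele at a junction, but having those reads doesn't guarantee a call. Sniffles applies support and coverage filters to large events, and we haven't measured how our installed defaults perform here. An overlapping deletion and duplication could cancel in depth, and an inversion could leave it unchanged.

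The familial PCR doesn't close that gap, since it tests only for the expected deletion. Recovering that deletion would be reassuring, but wouldn't establish that we can detect other kinds. These are also patients, which raises the chance that an apparent carrier has a second hit. Such a line would make carriers look impaired, and three blinded differentiations would faithfully repeat the error.

So we should sequence as planned, but hold the assignments until we have inspected the alignments across PRKN and its flanks in all twelve lines. That means viewing depth and split reads by haplotype, independently of the call list, and accounting for every PCR-positive deletion. Any new junction should be confirmed by PCR, with unresolved lines left out.

We can expect most assignments to stand, and a missed allele is only a risk. Still, with so few lines, one could distort the comparison, and looking requires no new sequencing.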